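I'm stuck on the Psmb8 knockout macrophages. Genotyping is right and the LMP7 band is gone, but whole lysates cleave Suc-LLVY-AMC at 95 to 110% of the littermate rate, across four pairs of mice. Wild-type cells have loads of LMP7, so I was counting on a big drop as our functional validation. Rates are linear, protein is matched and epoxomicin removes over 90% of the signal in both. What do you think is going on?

Most likely your knockout is fine and constitutive β5 (PSMB5) has taken LMP7's place in the cores. Both cleave Suc-LLVY-AMC and both are blocked by epoxomicin, so the total rate can stay flat despite complete loss of LMP7. It can also fall or rise in other labs and preparations, for unknown reasons, so judge LMP7 loss by the blot and recheck against littermates if you move to gradients or purified cores.

For functional validation, I'd use the same lysates for these:

- Switch to Ac-ANW-AMC, which LMP7 prefers, at about 50 µM with an epoxomicin control. The knockout should fall close to background. Ac-WLA-AMC reports β5 and should rise.
- Blot for PSMB5, expecting more mature protein in the knockout. You may also see LMP2 and MECL-1 precursors accumulate, since LMP7 helps them mature.
- If you only have LLVY, preincubate for 30 minutes with ONX 0914, titrated from about 10 to 300 nM. Wild type should lose activity at lower doses, while higher doses also hit β5.

Leave SDS out of the ANW assay initially, since it can distort immunoproteasome activity. If the difference is modest, 24 to 48 hours of IFN-γ should widen it. Should the substrates remain ambiguous, an activity-based probe gel that resolves β5 from LMP7 will show the swap directly.

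The genotype, missing band and loss of ANW cleavage would make a convincing validation. Keep the LLVY data as evidence that overall chymotrypsin-like activity is preserved in these lysates.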